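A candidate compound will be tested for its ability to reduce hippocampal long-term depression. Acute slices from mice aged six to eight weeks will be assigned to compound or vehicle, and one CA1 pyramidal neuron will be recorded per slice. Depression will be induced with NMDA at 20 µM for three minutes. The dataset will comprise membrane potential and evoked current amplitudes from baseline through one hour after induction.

Missing endpoints are the main threat to this analysis. Relying on solution exchange to terminate NMDA exposure can drive some neurons into lasting depolarization. If the compound changes which cells survive, an analysis of completed recordings could mistake that selection for an effect on plasticity.

Both arms will consequently use active termination. Three minutes of NMDA will be followed without interruption by five minutes of 100 µM APV, which blocks the receptors while residual agonist leaves. Perfusion without APV will then resume. The ACSF for every solution will contain 1 mM sodium ascorbate and 1.3 mM MgCl₂. The antagonist line will be primed and its arrival time verified, since early delivery or carryover could suppress depression and mimic an active compound.

Each arm will have duration-matched controls receiving APV without NMDA. We will subtract their mean percentage change from that of induced cells, then compare this difference between compound and vehicle.

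The procedure permits depression, but its effect on cell loss has not been measured. Repolarization failures will be tabulated by arm, and recurring failures will prompt a check of delivery timing.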